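A sum credited to just one of its parts makes that part look too big. In today's reading, X-rays register all the metal in peptide clumps, and calling it all bound greatly inflates the ions per peptide. The clumps probably also hold accumulated salt, which subtracting a salt-solution blank doesn't remove.

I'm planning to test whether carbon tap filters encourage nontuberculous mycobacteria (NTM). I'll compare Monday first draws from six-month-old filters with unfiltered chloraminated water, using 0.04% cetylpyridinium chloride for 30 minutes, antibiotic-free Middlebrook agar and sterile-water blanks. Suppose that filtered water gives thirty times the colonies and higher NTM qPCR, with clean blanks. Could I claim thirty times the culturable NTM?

I'd be crediting a sum to one part again, with a blank that lacks the other parts. My bound metal is NTM, and my salt is whatever else survives treatment. Idle filters may harbour plenty, inflating the ratio.

So I couldn't. Selectivity can collapse in high-background first draws, leaving under 10% NTM where cleaner taps give 75% or more. Higher qPCR doesn't identify a single colony, and heterotrophic counts would warn me better. I'll run those on both waters, identify at least a random tenth of the Middlebrook colonies by MALDI-TOF, and recalculate the ratio after scaling every count by its own NTM fraction.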